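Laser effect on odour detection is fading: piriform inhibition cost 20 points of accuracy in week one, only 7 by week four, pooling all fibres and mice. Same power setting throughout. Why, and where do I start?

My best bet is that the mice have learned to cope, either because practice has made the task easy or because they have adapted to the inhibition. But start by splitting the data by mouse and fibre, since a few failed implants can look like a gradual fade when pooled. Plot laser-on and laser-off accuracy by session, with hits and false alarms separate. Sudden drops in a few animals suggest hardware, while a smooth decline in all suggests learning or a shared light source.

1. Learning or compensation is likeliest if light output is stable. If laser-off accuracy has climbed towards ceiling, lower the odour concentration until it is about 75 to 80% and see whether the effect returns. If only laser-on accuracy has improved, suspect adaptation to the inhibition. Keep laser trials to a random 20% or so, with laser-free days between tests and a masking light throughout.

2. Less light may be reaching the brain, because the same setting doesn't guarantee the same output. Measure power at each patch cord tip today and compare it with your starting value. Clean the ferrules, replace loose sleeves, and turn any rotary joint while watching the meter. Test implant transmission when you recover the fibres.

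3. The inhibition itself may have weakened through scarring, a shifted implant or unhealthy expressing cells. Recording during light is the direct test, and histology will show placement, expression and damage. Avoid simply raising the power, since heating creates effects of its own.

4. The mice may have found another cue, such as a valve click or airflow change, that doesn't need piriform. Run a short block with clean solvent in every vial. Above-chance performance means you need to match the sounds and flows or replace contaminated tubing.

If power is fine and harder trials don't restore the effect, train a new cohort to a stable plateau before any laser exposure, then test in a few sessions. Report the present effect week by week, as recovery despite verified inhibition would be a finding itself.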